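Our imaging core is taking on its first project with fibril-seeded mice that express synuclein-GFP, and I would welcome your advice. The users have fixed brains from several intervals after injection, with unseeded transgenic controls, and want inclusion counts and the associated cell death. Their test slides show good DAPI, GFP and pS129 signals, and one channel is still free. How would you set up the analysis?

Above all, let GFP decide what counts as an inclusion. A colocalization filter rejects the small pS129-negative group, where dying cells are often concentrated. Hypothetically, if that group were 5% of hosts and 80% pyknotic, against 2% elsewhere, filtering would turn about 6% pyknosis into 2%.

1. Use the free channel for GFAP, NeuN and Iba1 on neighbouring sections.
2. Tune size and intensity cutoffs until the controls' smooth somatic fluorescence and synaptic puncta are rejected.
3. Without displaying pS129, pick fields and segment bright, compact GFP, including flame shapes.
4. Link somatic objects to nuclei through the stack, then read pyknosis, pS129 and identity independently. Retain unstained cells.
5. Export the pyknotic proportion of all hosts per mouse, with pS129 and cell-type breakdowns. Late inclusions can be mostly astrocytic, and those cells survive far longer than neurons, so pooling can look falsely reassuring.
6. Verify calls, particularly negatives, with anti-GFP, cleaved caspase-3 and X-34, the last on sections without DAPI.

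These patterns come from one strongly overexpressing A53T line, so check them in a few of your users' brains first.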